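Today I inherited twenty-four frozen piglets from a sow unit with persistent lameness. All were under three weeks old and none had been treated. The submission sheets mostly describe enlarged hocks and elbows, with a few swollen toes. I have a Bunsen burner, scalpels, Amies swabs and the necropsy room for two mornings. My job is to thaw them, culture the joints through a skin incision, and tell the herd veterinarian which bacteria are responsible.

My main difficulty will be keeping skin organisms off the swabs. Searing feels sufficient, but hair and folds shelter bacteria that may have multiplied during thawing. If I rely on heat alone, most plates could be mixed.

So I will clean each site and put 70% alcohol on first. After it evaporates and I have moved the bottle and wipes, I will flame for 2–4 seconds, incise with a fresh sterile blade, and swab the synovium without brushing the edges. I must thaw cold, leave the body cavities until last, and send the swabs that day.

Even then, perhaps a quarter to a third may be mixed. I therefore need a normal-looking opposite joint, sampled before the two worst ones, although it too could be infected. Finding *Staphylococcus hyicus* equally often in both groups would tell me little, whereas abundant pure growth from lesions would be persuasive.

Support for the alcohol step is modest. After the first morning's cultures, I will calculate the mixed fraction by joint type and control status, watching the toes especially.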